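# Isolating germinal center-derived memory B cells with S1pr2-CreERT2

In mice, S1pr2-CreERT2 labels activated B cells as well as germinal center (GC) cells, so labeling alone does not establish GC origin. In draining lymph nodes after protein-in-alum immunization, about half of labeled memory cells harvested three days after tamoxifen show little recent division, unlike GC cells. With a fixed interval to harvest, delaying tamoxifen from day 9 to day 21 leaves a similar mix. Lengthening that interval lowers their share without removing them.

These cells rarely switch isotype and carry few mutations, suggesting they come directly from activated cells and inflate apparent GC output. That origin has not been directly shown once GCs have formed, and some could reflect background labeling or early GC exit.

Substitute gates introduce bias. Selecting switched cells removes nearly all little-divided cells but discards just over half of the highly divided memory. Antigen bait can miss most memory and enrich the little-divided cells.

Both subsets also occur in Peyer's patches, but the pattern is not established for haptens, infections or spleen. Results differ between labs, so check your system.

Stain for IgD, IgM, CD80 and PD-L2, resolving background with no-tamoxifen and adjuvant-only controls. If labeled memory is mostly switched or CD80⁺ PD-L2⁺ and labeled activated cells (CD38⁺ GL7⁺ IgD⁺) are rare, the label probably suffices. Otherwise, sequence labeled IgD⁺ memory: widespread, substantial mutation favors GC origin, while many near-germline antibodies suggest a mixture. Without checking, assume a mixture.

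A division reporter is a workable way to separate a mixture, though not proven better than alternatives. Combine the driver with Rosa26-LSL-ZsGreen, Vav-tTA and tetO-H2B-mCherry, so that division dilutes mCherry under doxycycline. On day 6 after immunization, inject 2 mg doxycycline intraperitoneally, then supply 1 g/L in drinking water with 5% sucrose for six days. Give 12 mg tamoxifen orally on day 9, and harvest on day 12 or 19.

Gate CD38⁺ GL7⁻ ZsGreen⁺ B cells, using follicular cells as the mCherry-high reference and GC cells as the low reference (at least four divisions). Call low cells predominantly GC-derived, because labeled IgD⁻ activated cells and roughly a tenth of IgD⁺ ones are also low. The gate would miss any GC-derived cells that stopped dividing early.

Choose according to your check and your goal:
- If the check favors GC origin, use the label alone.
- If you have a mixture and want both switched and unswitched GC-derived memory, sort mCherry-low labeled memory without isotype or antigen gates.
- If only switched memory matters, or the cross is impractical, try sorting labeled IgM⁻ IgD⁻ memory first and limit your conclusions to switched cells.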